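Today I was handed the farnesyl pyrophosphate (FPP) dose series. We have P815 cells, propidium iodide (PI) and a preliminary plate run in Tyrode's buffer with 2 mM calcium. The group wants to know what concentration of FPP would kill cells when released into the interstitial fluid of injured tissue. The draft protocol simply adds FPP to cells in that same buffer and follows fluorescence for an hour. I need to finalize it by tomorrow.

My first thought is that FPP can precipitate with calcium. That is a problem when the aim is a signal from as little lipid as possible, as in a screen. There I would give FPP in calcium-free saline, wait 10 minutes and then add CaCl₂ to 2 mM.

But our question concerns interstitial fluid, where calcium is always present. Whatever calcium does to the availability of FPP belongs in the answer. A calcium-free head start could make the lipid look several times more potent than it would be there. The draft is right, and I will follow it.

1. I will wash the cells twice and suspend them in complete Tyrode's with PI at about 2.5 µg/mL.
2. I will dispense 80 µL, containing 100,000 cells, into each well and measure the baseline at about 531 nm excitation and 632 nm emission.
3. I will mix in 20 µL of 5× FPP, keeping final calcium at 2 mM. Death should become detectable somewhere around 30–60 µg/mL, so my doses will bracket that range in small steps.
4. I will start reading at once, every 30 seconds for 60 minutes, and express each well relative to its baseline.
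5. I will compare replicate wells against vehicle and include a set with 100 µM triphenylphosphine oxide as a protective control.
6. I will inspect the wells under the microscope and note any precipitate beside the dose.

My report will give the concentrations as FPP added, since I won't know how much stays dissolved. It will also say that a cell line in buffer only approximates tissue, and that the tissue's own cell types would need a separate titration.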